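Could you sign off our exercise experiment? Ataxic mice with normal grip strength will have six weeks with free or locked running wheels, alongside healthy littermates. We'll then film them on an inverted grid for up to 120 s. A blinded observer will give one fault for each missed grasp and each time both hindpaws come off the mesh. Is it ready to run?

Not quite, because one of your faults is something a skilled performer might do with ease. Surrendering support probably takes ability, so penalising it can reward whoever merely clings. If running restores agility, your runners could collect extra faults, and you would call exercise harmful.

Hanging by the forelimbs can signal better function. Healthy mice do it far more often, while ataxic mice keep their hindpaws attached and pause briefly, even when both hang equally long.

Remove hindlimb releases from the fault total and count them separately, provisionally as a good sign. Keep missed grasps as faults. Add the number and total duration of pauses, trying a 1 s minimum, and read more as worse. The evidence comes from one model, so check both directions against beam walking within each genotype.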